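Damage can erase the label used to find damaged cells.

A fluorescent reporter virus lights up the cells it infects, but they fade as they fuse and die. Counting bright cells therefore misses the furthest advanced infections, even when those cells remain attached to the dish.

Likewise, after prolonged cell killing in fly larvae, a stress reporter mainly labels survivors, probably because dying depletes it. Both readouts omit the worst affected cells, and so give a misleading picture of the population.

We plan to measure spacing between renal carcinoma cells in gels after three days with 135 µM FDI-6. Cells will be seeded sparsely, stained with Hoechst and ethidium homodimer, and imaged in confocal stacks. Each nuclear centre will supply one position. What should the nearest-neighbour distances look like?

Here too, a cell reaches the map only if its label survives.

| Case | Label | Overlooked cells |
|---|---|---|
| Virus | Fluorescence | Late infections |
| Fly | Stress reporter | Dying responders |
| Gel | Hoechst | Bodies with undetectable nuclei |

Expect false gaps, together with falsely short distances wherever nuclear fragments count as neighbours. This treatment can leave roughly half the cells without a visible nucleus, by an unknown mechanism, and ethidium may not mark them.

Take positions from whole bodies instead. Stain with 2 µM calcein-AM for 30 minutes, segment without nuclear seeds or roundness filters, and give each body one position. Report absent and fragmented nuclei alongside the distances.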